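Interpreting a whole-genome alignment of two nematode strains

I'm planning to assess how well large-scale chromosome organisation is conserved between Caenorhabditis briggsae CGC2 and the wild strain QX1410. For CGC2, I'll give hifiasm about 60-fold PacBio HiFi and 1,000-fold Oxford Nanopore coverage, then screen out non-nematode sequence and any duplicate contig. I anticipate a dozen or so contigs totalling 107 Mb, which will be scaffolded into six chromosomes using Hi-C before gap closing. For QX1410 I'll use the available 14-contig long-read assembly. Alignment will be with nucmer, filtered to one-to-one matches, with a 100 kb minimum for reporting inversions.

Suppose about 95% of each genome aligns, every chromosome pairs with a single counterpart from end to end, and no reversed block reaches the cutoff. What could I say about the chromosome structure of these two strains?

The important detail is that CGC2 will be ordered and oriented with its own Hi-C data. Had you scaffolded it against QX1410, some agreement would have been built in. Here the two assemblies are independent evidence of chromosome structure.

Could a segment assembled or scaffolded backwards mislead you? Such an error would normally create a false inversion, and you would have found none above the cutoff. To hide a real one, it would have to reverse nearly the same interval in just one assembly. With about 12 and 14 contigs covering six chromosomes, each genome has only roughly six to eight breaks, and most sequence lies in contigs many megabases long. Deep HiFi and Nanopore coverage also supports orientation within the CGC2 contigs. An error that happens to cancel a true inversion is too unlikely to change the interpretation.

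You could therefore conclude that large-scale chromosome organisation is highly conserved between the strains. End-to-end pairing with single counterparts supports the same six chromosomes, with no evidence of fusions, fissions or large exchanges between them. The absence of large reversed blocks shows that orientation is conserved at the scale you examined.

Smaller inversions, insertions, deletions and duplications are compatible with that conclusion. The unaligned 5%, roughly 5 Mb per genome, is unsurprising after one-to-one filtering and probably consists largely of repeats, highly divergent regions and strain-specific sequence.

A suitable statement would be: "CGC2 and QX1410 are highly collinear across all six chromosomes, with approximately 95% of each genome in one-to-one alignment and no detected large interchromosomal rearrangements or inversions of 100 kb or more."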